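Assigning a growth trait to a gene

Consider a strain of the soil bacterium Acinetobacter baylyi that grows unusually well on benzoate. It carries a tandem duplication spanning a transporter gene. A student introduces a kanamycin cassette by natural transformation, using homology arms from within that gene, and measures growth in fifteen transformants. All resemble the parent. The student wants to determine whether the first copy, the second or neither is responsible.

The number of transformants does not reveal how many copies have been tested. A cassette able to enter either copy may be recovered overwhelmingly in one, leaving the causal copy untouched. The frequency and cause of this behavior are not established, so each locus needs checking.

The essential step is to identify the disrupted copy in every clone. A primer downstream of the insertion is paired with one upstream of the duplication to examine the first copy, and with one bridging the junction to examine the second. Product sizes locate the cassette and help confirm that the duplication remains. About a dozen independently derived clones give a first estimate of the ratio.

When both mutants occur, their growth is compared directly. When one is missing, more screening may never supply it, and a position-specific homology arm is a sensible, unproven alternative. Indirect evidence comes from transcript levels far above twofold and from comparing promoterless, native-promoter and junction-plus-promoter reporters in similarly growing cells. Such evidence can identify the likely driver, whereas demonstrating necessity takes a knockout.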